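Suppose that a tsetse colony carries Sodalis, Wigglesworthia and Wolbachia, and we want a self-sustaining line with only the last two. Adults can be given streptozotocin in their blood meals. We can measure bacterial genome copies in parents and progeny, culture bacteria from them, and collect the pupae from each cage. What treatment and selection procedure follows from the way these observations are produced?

Feed 0.5 µg of streptozotocin per ml of blood continuously, assess clearance in the progeny, and measure fertility directly.

To see why, note that a female produces one larva per gonotrophic cycle. Repeating this requires both Wigglesworthia and working ovaries, yet a symbiont assay observes only the former. At 2.5–20 µg/ml, Wigglesworthia density is unchanged while the ovaries atrophy, apparently through direct toxicity. The first larva may still arrive, but no more follow. Thus N mothers, which could give up to N × k larvae over k cycles, give at most N. Reject the first cycle and nothing remains.

The procedure follows from this.

1. Exposure must be gentle but sustained, so medicate every meal from emergence, about every 48 hours. Injection alone removes only around half the Sodalis and need not be added.
2. The offspring are the target, so mate females at three to four days old and treat throughout reproduction.
3. Sterility appears late, so calculate larvae per surviving female for treated and untreated groups through at least cycle two. If output ceases, dissect ovaries and assay Wigglesworthia. Atrophy with normal density points towards toxicity.
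4. Any cohort might supply founders, so retain all pupae, labelled by cycle.
5. Absence needs strong evidence, so combine qPCR for a single-copy Sodalis gene, such as exochitinase, with microaerophilic culture, using untreated flies as positive controls. Express Wigglesworthia and Wolbachia as symbiont genome copies divided by host genome copies, against age-matched controls.
6. Residual bacteria could rebound, so intercross cleared offspring without antibiotic, test their progeny and rescreen fortnightly.

The concentrations are empirical, from a single Glossina morsitans morsitans colony on defibrinated horse blood. The minimum effective dose, toxic threshold and mechanism remain unknown. With other tsetse or blood, try a narrow range around 0.5 µg/ml and take the lowest that gives clearance with sustained breeding.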